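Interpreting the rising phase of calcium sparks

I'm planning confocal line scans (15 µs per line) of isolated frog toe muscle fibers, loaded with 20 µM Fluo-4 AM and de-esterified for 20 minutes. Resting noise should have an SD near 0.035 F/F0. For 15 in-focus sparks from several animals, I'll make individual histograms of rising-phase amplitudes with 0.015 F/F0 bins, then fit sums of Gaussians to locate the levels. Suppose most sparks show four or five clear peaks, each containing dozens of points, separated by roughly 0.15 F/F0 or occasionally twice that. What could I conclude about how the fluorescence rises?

An amplitude histogram records how long the signal spends at each level. A smooth rise fills the bins fairly evenly, or piles up where it slows near the top, whereas a rise with pauses produces separate peaks. A rising phase lasting roughly 5 ms gives about 300 lines at your speed, enough for several levels with dozens of points each.

Could the binning have made those peaks? It would matter if the bins approached the peak spacing, or if each peak were just a few counts in one bin. Here the spacing is ten bins, and noise with an SD of 0.035 gives each level a width at half height of about 0.08 F/F0, or five to six bins. Neighbouring levels are also about four SDs apart. Shifting the bin edges would move the fitted centres by only a small fraction of a step, so binning cannot account for the pattern.

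Finding the same spacing in sparks from several animals points to a common unit, and the occasional 0.30 gap fits two increments occurring too close together to resolve. Successive recruitment of release channels or channel groups is a possible cause, although the histograms do not tell you how many channels make a step.

You could conclude that fluorescence in most of these sparks rises in discrete steps of about 0.15 F/F0, passing through four or five resolvable levels, with occasional double steps.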